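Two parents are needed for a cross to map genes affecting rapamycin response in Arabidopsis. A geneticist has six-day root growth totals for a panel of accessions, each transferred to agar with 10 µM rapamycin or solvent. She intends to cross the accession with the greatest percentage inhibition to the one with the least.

**1. Why could she choose the wrong parents?**

Inhibition can cease within two days, possibly through precipitation. Totals then compress real differences, letting noise reorder the accessions.

**2. What should she collect before crossing?**

She should rerun the panel, marking tips daily, and divide each day's mean treated increment by that accession's same-day solvent increment. This also checks for fading, which is not widely established.

**3. Which values should decide the cross?**

If the ratios rebound towards 1, she should choose the extremes from one shared period before the rebound, probably days one and two.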